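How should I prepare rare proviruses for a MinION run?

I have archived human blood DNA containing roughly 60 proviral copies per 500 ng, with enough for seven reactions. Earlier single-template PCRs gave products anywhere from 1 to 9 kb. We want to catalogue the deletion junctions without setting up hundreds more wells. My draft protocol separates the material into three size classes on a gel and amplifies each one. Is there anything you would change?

Leave out the gel separation and amplify everything together in four purified rounds of ten cycles. Gel recovery costs molecules you cannot replace. The usual argument for it, compounding an assumed short-product advantage over 40 cycles, greatly exaggerates the bias under this schedule.

For each of six reactions, pre-amplify 500 ng in 50 µl for six cycles with LongAmp Taq and outer primers, then clean with 1.0× beads. Attach unique molecular identifiers (UMIs) and universal tails in two nested cycles. Clean with 0.9× beads in a buffer favoring fragments above 1.5–2 kb.

Put the entire eluate into round one with universal primers, using ten-minute extensions at 65°C. The crucial part comes between rounds: purify with 1.0× beads and seed fresh mix with 10 µl of the 30 µl eluate. Expect a ladder of products reaching 9 kb.

Build consensuses by UMI pair, drop chimeras, and merge similarly sized sequences above 99.5% identity. Your single-template products make a handy check, since they had no competitors. Revisit fractionation only if their long size classes are absent.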